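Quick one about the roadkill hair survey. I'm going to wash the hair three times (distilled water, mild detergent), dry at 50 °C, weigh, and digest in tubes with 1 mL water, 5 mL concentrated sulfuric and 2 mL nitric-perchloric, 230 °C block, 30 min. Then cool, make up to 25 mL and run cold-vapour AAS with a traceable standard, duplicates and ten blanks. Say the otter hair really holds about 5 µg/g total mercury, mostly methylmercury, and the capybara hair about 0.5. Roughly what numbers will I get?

The main question is whether mercury survives an open digestion at 230 °C, since both methylmercury compounds and elemental mercury can be volatile. Here the hair dissolves in a strongly oxidizing mixture. Nitric and perchloric acids in hot sulfuric acid destroy the keratin and convert methylmercury to Hg(II), which stays in the acid, while the cooler upper walls provide reflux. This is an established type of digestion for total mercury in hair. Large losses would require charring or near-dryness, both unlikely with tens of milligrams of hair and 5 mL of sulfuric acid in tall tubes. The same chemistry makes incomplete breakdown of methylmercury unlikely, so the otter samples should not read selectively low. Washing and drying at 50 °C should remove little of the mercury bound to keratin.

Sensitivity matters more for the capybara. Assuming 20 mg of hair, the otter digest contains 100 ng in 25 mL, or 4 µg/L, and the capybara digest contains 10 ng, or 0.4 µg/L. A dedicated cold-vapour system with a detection limit of roughly 0.01 to 0.05 µg/L can measure both, although a less sensitive accessory would make the lower value noisy. A blank of 1 ng would equal a tenth of the capybara signal, which the ten blanks will reveal and allow to be subtracted. Using about 50 mg gives more margin.

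The results should be close to the true values: about 5 µg/g for otter and 0.5 µg/g for capybara, preserving the tenfold difference. Rough working ranges are 4.5 to 5.5 and 0.4 to 0.6 µg/g after blank correction. Acid-matched standards and a certified hair sample carried through the digestion will document recovery, and the heating belongs in a hood rated for perchloric acid.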